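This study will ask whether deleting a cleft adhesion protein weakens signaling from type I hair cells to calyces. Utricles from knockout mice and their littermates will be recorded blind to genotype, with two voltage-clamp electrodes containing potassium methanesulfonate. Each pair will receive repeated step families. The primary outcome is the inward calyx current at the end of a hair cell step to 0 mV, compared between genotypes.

Sweep eligibility will be settled before unblinding. Selecting on calyx responses is inadequate, since K+ ejected from an unsealed presynaptic electrode imitates signaling and could make a defective synapse look normal.

Each included block must retain hair cell capacity transients and voltage-gated currents in its unsubtracted record. As secondary evidence of failure, we will look for equal onset and offset jumps in the calyx, and evoked kinetics matching its relaxation after a direct +10 mV step. Exclusions will be reported by genotype, because more fragile cells in either group would bias the comparison.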